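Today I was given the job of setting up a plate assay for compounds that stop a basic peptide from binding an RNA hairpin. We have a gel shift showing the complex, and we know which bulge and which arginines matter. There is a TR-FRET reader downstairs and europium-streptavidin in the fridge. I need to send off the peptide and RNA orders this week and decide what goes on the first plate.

Ordinarily I would biotinylate one partner and maximize the signal, but I could end up maximizing association that inhibitors cannot disrupt. Tat-TAR has this weakness with biotin on either partner, and extra RNA length can add nonspecific signal too. I don't know how widely that applies, so my first plate must test it.

I'll order N-terminally FLAG-tagged peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. I also need arginine-substituted peptide and bulgeless RNA, both with and without labels, and plain wild-type partners.

Starting at 50 nM of each partner and 2.5 nM antibody, I'll ask three questions of the 665/615 nm ratio. Does each labeled mutant send it toward the no-peptide level? Does each unlabeled wild-type partner suppress it? Do the unlabeled mutants leave it intact? Any failure means changing the tag or RNA length. The streptavidin would have to meet the same standard.

After that I'll titrate the reagents and aim for Z′ above 0.5 against competitor wells. A modest signal will do if I can reliably switch it off.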